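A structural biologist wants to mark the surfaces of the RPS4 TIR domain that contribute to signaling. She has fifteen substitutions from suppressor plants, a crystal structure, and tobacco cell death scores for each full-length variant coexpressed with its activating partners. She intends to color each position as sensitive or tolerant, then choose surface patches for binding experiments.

A leaf patch dies when signaling passes a threshold. Death therefore shows that a variant signals sufficiently under those conditions, which need not mean normally. An overexpressed pair may cross the threshold with a weakened domain, whether through abundance or through a different way of signaling. Coloring from those scores alone could erase part of a real signaling surface.

It follows that she needs a second test in which the domain works unaided. She should express each substitution in GFP-tagged residues 1–250 without partner or effector, scoring against wild-type fragment and GFP at about three days.

Survival can also reflect missing protein, so both formats require immunoblots before collapse. Since either format can expose a defect, the rule for reproducible results becomes:

Impaired = normal accumulation AND (reduced fragment death OR reduced full-length death).

Only substitutions active in both are provisionally tolerated. Fragment-only defects belong on the map in their own color, because their importance in plants is poorly established. Neutral control variants and genetic crosses can test it.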